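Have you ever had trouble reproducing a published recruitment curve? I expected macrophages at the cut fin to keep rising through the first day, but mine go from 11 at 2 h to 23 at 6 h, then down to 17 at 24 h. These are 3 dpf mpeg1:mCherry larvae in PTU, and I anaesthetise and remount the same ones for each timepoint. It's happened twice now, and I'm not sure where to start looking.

Your curve looks normal. After a simple fin cut at 3 dpf, macrophage numbers commonly peak or plateau somewhere between 6 and 24 h, so 11, 23 and 17 is quite believable, especially twice. You could also be missing a higher peak overnight.

I'd start with the published methods. A cut that nicks the notochord, or a burn, gives longer inflammation than one through the fin fold alone. The counting region matters too, because cells that have moved back from the edge still count in a large box. Match their cut position, larval age and region, and check whether they counted cells or measured fluorescent area. Clustered macrophages are easy to undercount, so work through the slices.

Compare reporter lines too. The gl23 mpeg1:mCherry line can also label some neutrophils, which peak around 6 h and could make a macrophage plateau look like a decline. To check, cross to mpx:GFP and leave out cells filled evenly with both colours at each timepoint.

Repeated handling is a less likely contributor, but is easy to test. Split one clutch, with about 15 to 20 larvae per group, and image one group at 2, 6 and 24 h, another only at 24 h, and a third only at 12 h. If the two 24 h counts agree, remounting is fine. If they differ, use separate larvae for each timepoint. Add a group without PTU if the authors didn't use it.

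Keep the repeatedly imaged larvae in individual wells so you can see whether most really decline. If they do with neutrophils excluded, and the handling control agrees, trust your curve.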